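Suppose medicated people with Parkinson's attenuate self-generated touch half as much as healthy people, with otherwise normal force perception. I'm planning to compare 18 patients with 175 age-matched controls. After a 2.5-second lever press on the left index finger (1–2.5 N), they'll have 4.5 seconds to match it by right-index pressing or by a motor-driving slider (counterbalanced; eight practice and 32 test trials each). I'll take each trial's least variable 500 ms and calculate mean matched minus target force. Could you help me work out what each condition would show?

Direct pressing makes the touch predictable and so attenuates it, leading people to press too hard to achieve a match. The slider weakens that prediction and should give much more accurate matching. If the study reached a wrong answer while slider performance looked normal, the fault would have to affect direct pressing selectively.

Fatigue is one candidate, because holding a press takes sustained effort that positioning a slider does not. Downward drift in patients could mimic reduced attenuation. If healthy overshoot were roughly 1 N, however, drift would have to remove about 0.5 N to imitate the proposed effect. These are brief presses of a few newtons, far below maximal finger strength, with continuous tactile feedback, and the least variable window selects against drifting stretches. Such a large loss is unlikely, and force slopes at the highest targets would reveal it.

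The other candidate is the window itself, since an untouched sensor is steadier than a held press. A late start or early release could supply 500 ms of nearly zero force and lower a patient's mean. That needs a full half-second without contact inside the searched interval. It would produce conspicuous near-zero matches, and slow starts would probably affect slider trials too. Searching only during contact removes the problem, while 4.5 seconds should let medicated patients reach a plateau.

The expected result is therefore positive matched minus target force in both groups during direct pressing, with patients overshooting about half as much. As a rough illustration, controls at +1.0 N would correspond to patients at about +0.5 N. Slider errors should be near zero and similar between groups. Any shared slider bias should be subtracted, so the cleanest signature is a group by condition interaction in which the direct minus slider difference is roughly halved in patients.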